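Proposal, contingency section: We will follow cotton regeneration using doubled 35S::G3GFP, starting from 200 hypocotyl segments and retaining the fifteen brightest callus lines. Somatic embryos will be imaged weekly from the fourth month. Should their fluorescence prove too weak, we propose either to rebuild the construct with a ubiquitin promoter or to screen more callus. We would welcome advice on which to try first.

Review: Both fallbacks retain a reporter whose only qualification will be its performance before differentiation. Labels that look alike in unspecialised cells can part company as tissues form, and where the weakness goes with the label, changing the things around it may achieve nothing. More screening would again select for brightness at the wrong stage, and a new promoter would still be driving G3GFP. Either could cost another four months and leave you with faint embryos.

I would change the protein first. In cotton, G3GFP, sfGFP and Clover are all strong in callus, but of these only G3GFP goes pale in embryos, even with vector and promoter held constant. The other two show that doubled 35S is capable of a strong signal at four months. The fading is unexplained, and insertion effects haven't been excluded, so build in a direct check.

Put Clover into the existing vector now and regenerate several independent lines of each construct together. Photograph callus, stage-matched embryos and regenerated organs with unchanged settings, subtracting empty-vector background. If G3GFP loses ground across lines, continue with Clover. Reserve the promoter work for the event that both decline.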